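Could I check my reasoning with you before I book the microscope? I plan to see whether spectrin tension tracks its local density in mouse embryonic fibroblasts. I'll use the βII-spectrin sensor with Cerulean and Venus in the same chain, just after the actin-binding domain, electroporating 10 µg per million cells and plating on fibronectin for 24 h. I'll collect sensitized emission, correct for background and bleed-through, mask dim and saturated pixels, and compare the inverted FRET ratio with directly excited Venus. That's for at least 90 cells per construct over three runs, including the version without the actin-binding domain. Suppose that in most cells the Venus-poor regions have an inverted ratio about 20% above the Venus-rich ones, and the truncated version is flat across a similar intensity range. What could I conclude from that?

Let's imagine we reported higher tension in sparse regions and were wrong, then trace how that could happen.

We might first suspect expression, since electroporation gives very uneven doses. But we're comparing regions within each cell, and each sensor carries one donor and one acceptor, so abundance largely cancels. Background or bleed-through errors could still distort dim pixels, but they should also bend the truncated construct's curve over the same intensities. Its flatness argues against both those errors and FRET from general crowding.

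What can that control miss? Without its actin-binding domain, it doesn't gather at actin junctions, where our fluorophores might transfer energy to neighbouring sensors. Roughly, a 20% ratio difference needs a few extra percentage points of FRET efficiency in the dense regions, so this deserves a look. However, the neighbours must be within about 8 nm, and junctions spread their spectrins along a filament tens of nanometres long, with unlabelled endogenous spectrin competing for sites. Packing more junctions into a pixel also adds little FRET unless it brings fluorophores that close. We'd expect some contribution, especially in very bright cells, but probably not the whole effect in most cells. We can check with the same images: transfer between sensors should make the contrast grow with expression and fade in the dimmest usable cells.

So we could conclude that the sensor reports lower FRET where spectrin is sparse, in a way that requires the actin-binding domain. The likeliest reading is yours: spectrin is under more tension in sparse regions and more relaxed in dense ones. That is a correlation, so it doesn't tell us which causes which, and 20% in ratio doesn't mean 20% in force. Go ahead and book the microscope.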